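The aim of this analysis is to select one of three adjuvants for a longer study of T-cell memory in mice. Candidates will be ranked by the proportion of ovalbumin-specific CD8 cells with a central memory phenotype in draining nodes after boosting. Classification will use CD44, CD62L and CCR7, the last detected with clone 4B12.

Adjuvants may induce different amounts of CCL19, which can conceal CCR7 from 4B12 and cause memory cells to be misclassified. Each animal will therefore supply a mock-washed aliquot and one stripped in ice-cold 0.2 M acetic acid with 0.5 M NaCl, promptly neutralized and washed twice before identical staining. Because support for masking is mixed, a pilot using cells loaded with CCL19 on ice will verify it and identify the shortest effective, harmless exposure within 15–60 seconds. Ranking will use stripped samples. Differences erased by dim cells brightening will be reported as consistent with occupancy.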